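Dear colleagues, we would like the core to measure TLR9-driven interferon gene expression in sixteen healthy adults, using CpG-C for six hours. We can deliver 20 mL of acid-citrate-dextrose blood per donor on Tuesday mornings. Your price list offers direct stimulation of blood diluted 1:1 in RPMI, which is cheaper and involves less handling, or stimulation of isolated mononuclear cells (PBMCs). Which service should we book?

Thank you for the details. The two services look like cheaper and dearer routes to one answer, but they present the stimulus in different environments. A response established with purified cells may not survive the return of everything that purification removed, even though the receptor is still present.

For you, the established response is CpG-C-induced interferon, and the direct service keeps plasma and all the blood cells in the well. It could leave you with sixteen profiles that show plenty of activation and almost none of the genes you want.

In that format, CpG-C can induce a chiefly IL-1/NF-κB program with no evident interferon component, and so can the oligonucleotide ORN-8L. The blood is capable of responding, since the small molecules R837 and R848 induce interferon signatures in it. Plasma may act on oligonucleotides, although this is speculation. Those small molecules do not target TLR9, so they cannot substitute in your project. Please book the PBMC service.

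Not all laboratories find this difference, so we suggest checking it with your first few donors. We would titrate CpG-C in both formats, add R848 and recombinant IFN-α controls, and score IFIT1, ISG15, MX1 and RSAD2 against unstimulated wells, separately from inflammatory genes. Take the cheaper service only if that pilot shows clear CpG-C induction of the interferon set in blood.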